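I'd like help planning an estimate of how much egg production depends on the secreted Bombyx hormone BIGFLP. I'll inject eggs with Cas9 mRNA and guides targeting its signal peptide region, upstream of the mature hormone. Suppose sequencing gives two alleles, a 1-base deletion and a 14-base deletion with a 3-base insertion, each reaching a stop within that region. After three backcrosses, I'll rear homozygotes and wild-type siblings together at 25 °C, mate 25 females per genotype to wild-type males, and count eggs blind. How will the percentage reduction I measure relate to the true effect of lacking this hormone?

Your estimate depends first on whether these alleles really remove the hormone. They lose one and eleven bases net, so both shift the frame and stop translation before the mature sequence. Translation could restart at a downstream methionine, but to restore function it would need to be in frame and retain enough signal peptide to enter the secretory pathway. With stops inside that short region, a restarted product would very probably remain in the cytosol, unable to fold and be secreted normally. Substantial rescue is therefore unlikely, even if the transcript escapes decay.

The other plausible concern is an off-target mutation or linked background variant that affects fecundity. Three backcrosses remove most unlinked mutations, and those remaining should segregate similarly among mutants and their wild-type siblings. Linked variants persist more readily, particularly because female silkworms lack crossing over, so backcross through carrier males where you can. Still, a variant would have to be both linked and strongly affect egg number to distort your result much. Agreement between the two alleles would make a chance second mutation less likely still.

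Your percentage reduction, calculated as 100 × (1 − mutant mean/wild-type mean), should therefore be an approximately unbiased estimate of the effect of lacking BIGFLP under these rearing conditions. Shared rearing will not supply mutants with a hormone circulating inside their siblings, and wild-type mates keep male defects out of the comparison. The figure will include any effects through body size or ovarian development, which are part of lacking the hormone throughout life.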